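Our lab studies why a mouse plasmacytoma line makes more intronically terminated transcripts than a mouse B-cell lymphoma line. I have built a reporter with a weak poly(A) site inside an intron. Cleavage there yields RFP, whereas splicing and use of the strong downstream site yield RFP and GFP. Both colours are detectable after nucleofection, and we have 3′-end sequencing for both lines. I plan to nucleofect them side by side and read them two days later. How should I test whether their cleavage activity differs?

Integrate the reporter with piggyBac before comparing the lines. Read from transient plasmid, it could understate their difference even if it responds properly to stronger sites and inhibitors. Integration can recover the contrast seen in native genes. The reason is unresolved, so do not rely on reducing the DNA dose or matching brightness instead.

1. Transfer your cassette between piggyBac repeats, driven by a doxycycline-inducible promoter, and provide rtTA and drug resistance. Keep the intronic site weak so that there is enough GFP to measure. Prepare a matched control that retains the intron but lacks its poly(A) site.
2. Nucleofect each construct with transposase three separate times per line. Keep these as polyclonal pools so that no single insertion site dominates.
3. Grow the pools under selection for about two weeks. Alongside them, carry an unselected culture that received the reporter without transposase. When doxycycline no longer makes it fluoresce, free plasmid has cleared.
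4. Sample a pilot induction between 24 and 72 hours to confirm a stable ratio. Then induce both lines on the same day and collect flow data at about 48 hours.
5. Gate on RFP-positive cells. Each pool's score is its median log2(RFP/GFP) minus the control value from the same line, which corrects for translation differences. Compare the lines using pools as replicates. A higher score means greater use of the intronic site.
6. Check the direction against intronic-to-distal isoform ratios in your sequencing, which predict a higher score in the plasmacytoma.
7. Consider a JTE-607 series from 0.1 to 10 µM. The line with greater processing activity should show a sharper drop in the ratio. This is useful supporting evidence, since splicing also competes with an intronic site.

Support for this approach is limited to a small number of lines and constructs, so the gain in your B cells cannot be predicted. Let agreement with their endogenous transcripts decide how far you trust the reporter.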